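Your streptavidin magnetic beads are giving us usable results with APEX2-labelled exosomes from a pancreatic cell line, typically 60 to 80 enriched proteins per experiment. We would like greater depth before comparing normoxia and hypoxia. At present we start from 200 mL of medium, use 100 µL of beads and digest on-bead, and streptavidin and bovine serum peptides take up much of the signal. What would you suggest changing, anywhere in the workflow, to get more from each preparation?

I would tackle bead and serum background before scaling up.

- Titrate 10, 25 and 50 µL of beads, keeping the smallest amount that depletes the biotin signal. Remove free biotin-phenol first, since it competes.
- Acetylate the beads with sulfo-NHS-acetate, quench and recheck binding. Digest on-bead with Lys-C, then trypsinise the supernatant alone, which greatly reduces streptavidin peptides.
- Rinse the cells and collect serum-free for 24 hours, checking viability under hypoxia too. Add size exclusion to remove residual serum.
- Lyse with SDS, and wash beads with 2% SDS, 1 M KCl, 0.1 M carbonate and 2 M urea, then detergent-free buffer in a fresh tube.
- Use data-independent acquisition, including bovine sequences in the search.

Pilot this on one split preparation with a no-peroxide control. If the background falls but depth does not improve, double the medium.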